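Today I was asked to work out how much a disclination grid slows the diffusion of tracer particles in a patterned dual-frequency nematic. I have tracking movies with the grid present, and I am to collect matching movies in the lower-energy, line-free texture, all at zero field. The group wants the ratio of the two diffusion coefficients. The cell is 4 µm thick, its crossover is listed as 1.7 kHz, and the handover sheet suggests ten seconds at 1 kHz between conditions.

My ratio depends on the reference movies really being free of grid. A short 1 kHz drive could stand the director up yet leave the network able to re-form while I track. If lines slow the particles, those patches would lower my reference coefficient and make the effect look too small. Turning up the voltage would not reliably prevent that.

So I will confirm the crossover at stage temperature and, if it is unchanged, ramp from 5 kHz down to 1 kHz at 8 Vrms over tens of seconds. I want to see the strong fluctuations near crossover break the lines. I will stay at 1 kHz until the cell is mostly vertical and clear, then switch off and let it settle.

I cannot assume a success rate, especially with particles present, so I will inspect without polarizers before and after each movie. Any periodic patch means discarding that movie and resetting with a slower ramp. Only then will I fit mean squared displacements and divide the grid coefficient by the reference coefficient.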